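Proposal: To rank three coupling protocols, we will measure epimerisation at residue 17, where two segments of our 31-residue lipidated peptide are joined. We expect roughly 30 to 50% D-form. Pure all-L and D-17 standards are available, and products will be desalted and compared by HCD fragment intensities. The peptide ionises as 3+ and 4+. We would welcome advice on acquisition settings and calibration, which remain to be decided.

Review: This proposal turns a small difference between nearly identical substances into a quantitative scale. Such a scale is useful only if its two ends are well separated under the chosen conditions. Abundant signal at one end says nothing about that separation, and without it, samples of very different composition receive much the same score.

The two ends here are the all-L and D-17 spectra, and the open choice of precursor can decide whether they separate. It would be tempting to take 3+, expecting less mobile protons to retain stereochemical information. For a lipidated peptide of this length, however, the site-related changes come from 4+, and can be missing from 3+ even when it fragments thoroughly. There is no known explanation. A calibration on 3+ risks making the protocols look equivalent, or ranking them by noise.

Please specify 4+, initially at 20% normalised collision energy, with about twenty spectra per sample. Divide intensities by the sum of matched fragments and compare the pure standards first. The marker should be a doubly charged y ion that gains intensity one or two bonds C-terminal to residue 17, probably y14 or y13. Adjust energy within 15 to 30% for the greatest difference between standards. Then calibrate that marker with mixtures containing 0, 25, 50, 75 and 100% epimer, checking for a roughly linear rise. Claim nothing below 25% without further validation.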